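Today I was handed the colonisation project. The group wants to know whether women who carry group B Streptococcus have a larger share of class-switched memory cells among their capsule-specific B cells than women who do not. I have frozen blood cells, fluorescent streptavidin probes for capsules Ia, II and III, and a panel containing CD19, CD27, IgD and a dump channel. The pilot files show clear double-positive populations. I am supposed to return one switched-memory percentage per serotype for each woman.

My percentage will describe whichever cells enter the probe gate, so that gate comes first. These capsules carry α2,3-linked sialic acid, and some B cells seem to bind them through Siglecs. If those cells have a different memory profile, they could create or conceal a difference between the groups.

Could the dump channel help? No, they are real B cells. They also ignore a streptavidin decoy and take up both colours, since they bind the polysaccharide. Simply discarding every multi-serotype binder might lose specific cells too.

So I need fresh staining. After surface markers, I will add 10 µg/mL unlabelled anti-Siglec-9, try 15–20 minutes on ice, and then add the probes. Each serotype gets a unique colour pair. My denominator will be cells with that pair and no other probe colour, and my numerator will be the CD27-positive, IgD-negative cells among them.

The block has little evidence behind it and no general correction factor. I will compare blocked and unblocked aliquots, check that single-serotype cells persist, and report remaining cross-reactive cells separately.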